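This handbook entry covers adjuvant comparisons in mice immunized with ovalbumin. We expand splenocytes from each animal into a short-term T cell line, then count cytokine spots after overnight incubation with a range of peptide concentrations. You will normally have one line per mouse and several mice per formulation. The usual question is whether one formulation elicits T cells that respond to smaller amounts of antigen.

Most people would first bracket the EC50 and compare fitted midpoints. These reflect the commonest responders, so a high-avidity subset can pass unnoticed.

1. Match time in culture and specific-cell frequency, since both affect apparent sensitivity.
2. Dilute to about 10 pM, or five logs below the expected midpoint, and continue if wells stay positive. Sensitive subsets show themselves where other cells have fallen silent.
3. Start with 30,000 cells per well in duplicate and several medium-only controls, because you must resolve small signals.
4. Prespecify each line's score as the last consecutive dilution with uncorrected counts at least double the controls. Require five extra spots to guard against noise.
5. Apply a Mann–Whitney test, which lets off-scale lines tie. List EC50s too, to describe the majority.
6. Compare backgrounds and replot counts relative to each plateau. An advantage that disappears may simply reflect more responding cells.
7. Retest some lines, ideally adding a tetramer dilution series, because this score rests on little evidence and may not carry over to mice.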